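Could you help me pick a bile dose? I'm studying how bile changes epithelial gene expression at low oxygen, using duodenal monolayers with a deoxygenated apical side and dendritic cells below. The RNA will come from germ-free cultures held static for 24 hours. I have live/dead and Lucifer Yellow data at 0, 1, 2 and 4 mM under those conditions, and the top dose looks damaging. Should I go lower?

Yes, go lower. Bile-only damage can wrongly exclude a dose when live commensals will share the hypoxic chamber, because the two can offset each other's harm. Your RNA comes from germ-free cultures, so your pilot already tests the complete system. Compare each dose with your hypoxic 0 mM wells, and take the highest whose viability and permeability stay within replicate variation. If none passes, shorten the exposure and retest. Confirm the choice for each donor before collecting RNA, and report that it lies below the fasted level of about 4 mM.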